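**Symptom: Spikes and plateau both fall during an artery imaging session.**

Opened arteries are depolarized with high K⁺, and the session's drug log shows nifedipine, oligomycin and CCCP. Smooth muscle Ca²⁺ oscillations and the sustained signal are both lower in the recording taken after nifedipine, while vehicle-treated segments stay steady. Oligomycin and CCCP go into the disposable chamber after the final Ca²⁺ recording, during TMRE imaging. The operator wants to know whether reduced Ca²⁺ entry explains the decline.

**Likely cause:** Reduced entry is the right reading. Nifedipine blocks L-type channels, lowering the sustained influx that helps keep stores supplied for repeated release.

**What to rule out:** When oligomycin is present during a Ca²⁺ recording, it can dampen oscillations by generating reactive oxygen species. That effect varies between laboratories, so such recordings should be checked with a mitochondrial antioxidant and oxidant probes. In this session, both mitochondrial drugs arrived after Ca²⁺ acquisition had finished. They cannot have altered those traces, and no antioxidant group is needed.

**Action:** Proceed with the routine analysis.

1. Fit an asymmetric least squares baseline to each cell's F/F₀ trace, and take the plateau from that fit.
2. Divide the trace by the fit, then measure the height and rate of the spikes.
3. Compute 1 − after/before for all three measures.
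4. Compare nifedipine with vehicle, counting each animal once per condition.

**Reporting:** State that blocking L-type Ca²⁺ entry lowered the plateau and the oscillations. Give the order of additions in the methods.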